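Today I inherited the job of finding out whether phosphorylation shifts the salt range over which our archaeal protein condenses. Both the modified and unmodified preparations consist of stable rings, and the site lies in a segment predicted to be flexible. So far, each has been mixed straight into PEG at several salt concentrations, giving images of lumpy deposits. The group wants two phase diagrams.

I should dissociate the rings before adding PEG and salt, then draw the diagrams. Rings can tie up flexible segments and clump, concealing any effect of phosphorylation on condensation.

Using light scattering and circular dichroism, I will find the least urea that separates both preparations while leaving their cores folded, perhaps near 3 M. I will premix with urea, maintain that level in every final sample and score droplets microscopically. Because urea weakens condensation and could unfold protein, I will confirm any shift using an assembly-defective mutant without urea.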